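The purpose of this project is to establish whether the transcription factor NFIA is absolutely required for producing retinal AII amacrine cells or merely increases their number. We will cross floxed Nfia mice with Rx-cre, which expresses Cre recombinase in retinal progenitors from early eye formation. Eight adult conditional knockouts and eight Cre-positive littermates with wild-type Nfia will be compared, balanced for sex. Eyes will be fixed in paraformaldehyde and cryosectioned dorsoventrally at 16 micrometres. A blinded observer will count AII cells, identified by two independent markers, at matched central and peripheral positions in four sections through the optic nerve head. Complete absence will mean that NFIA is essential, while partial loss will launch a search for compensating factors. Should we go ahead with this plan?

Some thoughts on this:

The decision rests on the difference between no AII cells and a few, so what could leave a few behind even if NFIA were essential? Any progenitor that escapes recombination keeps a working gene. Rx-cre acts early, but its activity can be patchy and vary between animals, and both floxed alleles must be removed. If a tenth of progenitors escaped, roughly a tenth of the AII population could develop normally. That would be scored as partial loss and launch a search for compensating factors that need not exist. Neither AII marker reveals whether a surviving cell actually lost NFIA.

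Can the two explanations be separated? Mature AII cells normally express NFIA, so survivors from unrecombined progenitors should still stain for it, whereas cells made without it should not. Measuring deletion in whole retina would not suffice, because a small unrecombined minority could supply every survivor.

Could sampling mislead us? Eight animals per group, matched positions and blinded counting are ample for a large loss of such a common cell type. Four sections cannot prove that no cell remains anywhere, but zero against hundreds in each control would be persuasive. Marker loss masquerading as cell loss worries me less with two independent markers, and Cre toxicity is covered by the Cre-positive littermates.

Does counting adults tell us about production? Cells could be born and then die, so absence would strictly show that NFIA is needed to end up with mature AII cells. That limits the wording, but it would not send us hunting for compensation.

We should go ahead only after changing how partial loss is interpreted. I am fairly sure that incomplete deletion is a serious enough risk to justify co-staining the counted cells for NFIA, using an antibody against the deleted region. If the survivors all retain NFIA, they are escapees and remain consistent with an absolute requirement. Only convincing NFIA-negative AII cells should trigger the search for compensating factors.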